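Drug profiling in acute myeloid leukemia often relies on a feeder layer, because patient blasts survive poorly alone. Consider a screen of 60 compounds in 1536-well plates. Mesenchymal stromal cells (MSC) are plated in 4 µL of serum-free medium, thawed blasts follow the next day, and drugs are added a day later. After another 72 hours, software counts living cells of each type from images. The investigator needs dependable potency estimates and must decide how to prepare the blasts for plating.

Suspend the blasts in MSC-conditioned medium. Added in fresh medium, they can detach the feeder layer, forming clumps that software cannot count. Keep separate MSC dishes, about 70% confluent and rinsed, in screening medium for three days. Centrifuge that medium and use the supernatant immediately, undiluted. Add 2 µL of suspension to the existing 4 µL, making one third conditioned medium. This reduces detachment without evidently changing drug responses. Evidence is limited and some layers still fail, so inspect the wells and compare potencies between media where both layers hold.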